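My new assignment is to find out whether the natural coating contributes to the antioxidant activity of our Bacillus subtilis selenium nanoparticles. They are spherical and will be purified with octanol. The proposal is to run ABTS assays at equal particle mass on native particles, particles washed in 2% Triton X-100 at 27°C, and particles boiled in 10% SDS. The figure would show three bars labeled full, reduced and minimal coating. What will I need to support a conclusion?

How much cap comes off doesn't tell me which detergent leaves the particles more clumped. Triton strips less than boiling SDS and still can aggregate them more, so my middle bar could be the worst dispersed. It usually removes little protein or carbohydrate, too, so even "reduced" needs measuring.

I can't borrow an SDS result from elsewhere, because labs don't agree. The same strain may keep its diameter or grow step by step with cap loss, and why is an open question.

So each bar needs two sets of measurements from my own batch. One is protein, carbohydrate and lipid per dry milligram, after spinning away loose material at 16,000 g for 20 minutes. The other is diameter, polydispersity and zeta potential in water, backed by several electron microscope fields.

I'll add a fourth bar for particles put through the same rinses with water alone. If those grow, I'll try changing the pelleting and resuspension first. If a detergent adds clumping, I'll adjust it and measure again. I'll credit an activity difference to the coating only where composition differs and dispersion is comparable.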